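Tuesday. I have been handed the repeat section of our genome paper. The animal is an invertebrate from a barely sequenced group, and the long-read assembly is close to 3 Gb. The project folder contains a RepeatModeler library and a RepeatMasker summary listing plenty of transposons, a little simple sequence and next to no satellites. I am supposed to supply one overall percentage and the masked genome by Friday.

That nearly empty satellite row bothers me. Long reads preserve big arrays, but these tools target interspersed elements and short motifs, so I could be missing hundreds of megabases, or very little. I have to measure it.

I'll hardmask the interspersed hits in a copy, run Tandem Repeats Finder on it (`2 7 7 80 10 50 500 -d -h -l 10`), and merge its intervals with RepeatMasker's. My percentage will be that union's length over assembly length, and I'll softmask the original with the same union.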